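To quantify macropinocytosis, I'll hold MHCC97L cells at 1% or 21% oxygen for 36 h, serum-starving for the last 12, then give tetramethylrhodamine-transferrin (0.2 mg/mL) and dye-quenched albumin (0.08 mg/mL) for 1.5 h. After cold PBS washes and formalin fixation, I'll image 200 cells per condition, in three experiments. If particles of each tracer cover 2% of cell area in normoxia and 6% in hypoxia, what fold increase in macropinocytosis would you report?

Transferrin does more than carry rhodamine in the fluid. It binds its receptor with nanomolar affinity and enters through clathrin-coated pits. At 0.2 mg/mL, roughly 2.5 μM, some enters with bulk fluid, but receptor uptake is saturated and should contribute heavily. Hypoxia can induce that receptor through HIF-1, so the signal could rise substantially without extra macropinocytosis. Cold PBS also leaves surface-bound transferrin in place for formalin to fix.

Albumin can enter through caveolae or other receptor routes, although this is probably a smaller problem. More importantly, its dye brightens only after proteolysis, so its area also reflects lysosomal delivery and activity, which hypoxia can alter. Over 1.5 hours, both tracers mark downstream compartments, and their agreement cannot identify the entry route.

No macropinocytosis fold change can be reported from these data. They show a threefold increase in tracer-positive area, which may include macropinocytosis but does not quantify it. The measurement should be repeated with fixable 70 kDa fluorescent dextran for about 30 minutes at the assigned oxygen level, with and without EIPA, comparing the EIPA-sensitive signal in large vesicles. Quenched albumin can then serve as a separate measure of protein scavenging.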